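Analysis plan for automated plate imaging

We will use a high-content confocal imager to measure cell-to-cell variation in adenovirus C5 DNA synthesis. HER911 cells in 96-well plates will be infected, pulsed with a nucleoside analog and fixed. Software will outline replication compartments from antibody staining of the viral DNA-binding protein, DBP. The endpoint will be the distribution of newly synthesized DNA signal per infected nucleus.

The measured label will be 5-vinyl-2′-deoxyuridine (VdU), given at 50 µM between 16 and 20 hours after infection. Ethynyl-deoxycytidine (EdC), although effective in A549 cells, does not usefully mark replicating adenoviral DNA in HER911 or HEK293 cells, and automated imaging will not change that. Fixed, permeabilized, DBP-stained wells will receive fresh 50 µM AO-6MT, an intercalating acridine orange–tetrazine, in PBS for 4 hours at 37°C. XFD488-6MT and 5-TAMRA-6MT are excluded because they fail as replacements. We will report AO-6MT intensity within DBP masks after subtracting the background from infected wells lacking VdU.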